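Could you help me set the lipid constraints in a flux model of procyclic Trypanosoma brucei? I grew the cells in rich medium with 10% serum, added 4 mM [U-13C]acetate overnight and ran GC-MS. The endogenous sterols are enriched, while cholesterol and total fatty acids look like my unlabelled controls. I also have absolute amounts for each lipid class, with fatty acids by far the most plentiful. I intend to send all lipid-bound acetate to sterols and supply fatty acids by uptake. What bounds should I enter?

Your unlabelled-looking fatty acids are also your largest pool, and serum can keep that pool full. Expect it to be five to ten times the size of the sterol pool. The same acetate input would then give five to ten times less excess 13C, which can vanish into the natural background. A zero in your model could delete a flux about as large as the one into sterols.

1. Predict each pool's excess enrichment as incorporated tracer carbon divided by total pool carbon. Use your measured amounts and an independent estimate of incorporation. If the prediction approaches the scatter among unlabelled controls, switch to 14C, whose natural background is negligible.
2. Incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Match glucose, threonine and leucine to the conditions you are modelling.
3. Extract the lipids and transesterify them in methanol and sulfuric acid (40:1) at 80°C for one hour. Separate methyl esters from sterols by thin-layer chromatography and count each band.
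4. Divide band dpm by the medium's dpm per nmol of total acetate, then normalise to hours and cell number.
5. Use parallel 13C cultures to decide which sterols the model should make, plotting each separately. Labelled endogenous sterols confirm uptake, and imported cholesterol should remain at background.

Constrain acetate incorporation with the radiolabel rates. They measure retained label, so the model must account separately for other precursors and for carbon lost along the pathways.

Record the fatty acid 13C result as below detection. Multiplying an insignificant excess by pool size gives no reliable rate, but the smallest detectable excess times pool carbon gives a ceiling on incorporated tracer carbon. Convert that to the same units as your radiolabel result and compare them. Dilution is the likely explanation but has not been tested directly, so a rate above the ceiling would mean something else contributes.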